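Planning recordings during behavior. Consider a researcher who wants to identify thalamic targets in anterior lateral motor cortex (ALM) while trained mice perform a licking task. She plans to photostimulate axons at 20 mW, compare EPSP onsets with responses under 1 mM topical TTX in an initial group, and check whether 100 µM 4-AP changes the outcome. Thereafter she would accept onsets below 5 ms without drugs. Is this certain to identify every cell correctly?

The design is sound, but it does not guarantee every assignment. In mouse ALM in vivo, blocking spikes with TTX leaves some light-evoked EPSPs standing and removes others. Those removed begin later, and onset reliably distinguishes the groups, with 5 ms serving as the boundary for thalamic input. How often that boundary misclassifies a cell in trained, behaving animals remains unsettled.

Her best protection is consistency between calibration and experiment. Both should use 2 ms pulses at 20 mW in a 400 µm spot, with drug-free latency measured from the start of illumination to 10% of peak amplitude. Spike block must be confirmed before any surviving response is accepted.

The 4-AP check also deserves its place, because survival without that drug is the less secure finding. If it revives a lost EPSP, her reference classification must use both drugs. If it revives none and early responses withstand TTX alone, she can dispense with it.

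Overlapping calibration groups would require continued pharmacology. Given a clean separation, she should proceed with the 5 ms rule and describe the resulting connections as inferred.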